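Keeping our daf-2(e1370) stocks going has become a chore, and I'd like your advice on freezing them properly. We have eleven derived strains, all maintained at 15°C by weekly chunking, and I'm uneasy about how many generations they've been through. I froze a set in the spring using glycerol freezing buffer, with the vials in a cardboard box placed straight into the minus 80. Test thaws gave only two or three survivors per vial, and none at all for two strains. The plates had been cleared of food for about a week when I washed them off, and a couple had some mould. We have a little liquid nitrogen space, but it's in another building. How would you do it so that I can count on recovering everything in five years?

I'd refreeze all eleven as freshly starved L1s and L2s, cool them slowly, and split the vials between the minus 80 and liquid nitrogen. Your week-old plates probably had few healthy young larvae, which survive freezing best, and a cardboard box cools too quickly.

First bleach the mouldy strains, and confirm each genotype and dauer formation at 25°C. Freezing won't undo drift, so replace or outcross anything that behaves oddly. Grow three or four 9 cm plates per strain at 15°C to avoid dauers, and harvest within about a day of the food running out, when there are masses of L1s and some unhatched eggs.

Wash the worms off in S buffer or M9, spin down to 3 ml, and add an equal volume of 30% glycerol freezing buffer. Keep mixing as you dispense six 1 ml cryovials. Put these in a closed polystyrene rack or an isopropanol freezing container at minus 80 overnight, aiming for about 1°C per minute.

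After a week, thaw one vial per strain in your hand, pour it onto a seeded plate as soon as it melts, and recover at 15°C. You want dozens to hundreds of survivors that go on to breed, so keep chunking until each strain passes. If one fails twice, try a trehalose and DMSO freezing buffer, which is more forgiving of stage. Soft agar freezing medium is handy for frequently used strains because you can scrape out a little without thawing the vial.

Carry two vials per strain to the nitrogen on dry ice and keep three at minus 80. Five years at minus 80 is normally fine, and the other building protects you against freezer failure. Keep the spring vials too, since they are your earliest generations. From then on, restart working stocks from frozen every six months or so, and refreeze from a fresh thaw before you reach the last two vials.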